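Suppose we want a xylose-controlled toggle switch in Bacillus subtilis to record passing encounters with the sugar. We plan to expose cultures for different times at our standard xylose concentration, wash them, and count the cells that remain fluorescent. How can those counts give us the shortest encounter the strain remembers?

Compare standard and fivefold xylose at 0.5, 1, 2 and 4 hours, then wash, regrow and count, watching growth. Assume cells commit after accumulating a signal S at a concentration-dependent rate r(c). The minimum pulse is then S/r(c), so it must be reported with its concentration. In E. coli carrying pTAK117, the dose sufficient for continuous IPTG induction can overestimate the minimum more than twofold, while five times more switches roughly 33–50% in half an hour. If Bacillus also switches sooner, map concentration against duration. Otherwise, try one higher concentration before retaining your standard.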